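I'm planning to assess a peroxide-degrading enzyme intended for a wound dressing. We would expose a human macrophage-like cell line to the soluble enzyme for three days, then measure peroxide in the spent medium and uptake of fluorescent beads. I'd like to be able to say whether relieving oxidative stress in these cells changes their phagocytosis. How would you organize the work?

Peroxide in spent medium reflects what enters or forms in that liquid, minus what is removed. Your enzyme speeds removal there, while oxidant levels within the cells also depend on their own production and clearance.

The two can diverge. Human monocytes differentiated into dendritic cells for a week with 1000 U/mL catalase, and matured with LPS, have about a third less peroxide around them but an internal oxidant signal about 60% higher. If that increase comes from greater production, as seems likely, other cells capable of stepping up production could respond similarly. Your cell line and shorter exposure need their own check.

1. Prepare treated and untreated wells from the same passage. Add an inactivated-enzyme control, and test the stock for endotoxin.

2. On day 3, measure supernatant H₂O₂ with an Amplex peroxidase assay. Stain cells from those wells with CellROX and a viability dye for flow cytometry. Run bead uptake in sister wells.

3. Divide each background-corrected treated reading by its untreated counterpart. Describe CellROX as a general oxidant signal, because it does not single out H₂O₂.

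4. If the cellular ratio is reproducibly above one, grow cells with and without enzyme, giving each set vehicle, the mitochondrial antioxidant MitoQ at 20 nM, or diphenyleneiodonium (DPI) at 10 µM. Check that your line tolerates these doses.

5. Read uptake, oxidant signal and viability again. Count intracellular oxidants as a contributor if a compound reduces the signal and counters the enzyme's effect in living cells. DPI blocks both NADPH oxidase and mitochondrial flavoproteins, so it won't locate the source.

6. Try a second scavenger, such as glutathione peroxidase, to see whether the effect extends beyond your enzyme.

Start with steps 1 to 3, and leave any claim of oxidative relief out of the report unless the cellular reading supports it.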